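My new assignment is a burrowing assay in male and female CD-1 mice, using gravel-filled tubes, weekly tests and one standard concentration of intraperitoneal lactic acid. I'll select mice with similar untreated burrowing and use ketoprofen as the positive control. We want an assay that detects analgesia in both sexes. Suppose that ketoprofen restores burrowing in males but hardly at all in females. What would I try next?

Before raising the drug dose, I should notice that I'd be comparing rescue without having shown that the two groups had equal deficits. Matching them beforehand says little about their response to a challenge. An overwhelming stimulus can defeat a useful treatment, and its after-effects can carry into later tests.

So I might call the females resistant to ketoprofen when I had simply hit them harder. Fischer 344 rats offer a precedent. Females can need a third as much acid as males, 1.8% against 5.4%, for a similar drop in maximal self-stimulation rate. After 5.4% they can almost stop responding and still be below baseline two weeks later, though that evidence is meagre. With the cause unknown and labs disagreeing, I can only suspect it in mice and check.

I'd first compare each female's untreated burrowing with her original level, and withhold further acid from any that hadn't recovered. In fresh mice, I'd step up from a low concentration within each sex until burrowing fell partly and similarly. Then I'd repeat ketoprofen at those concentrations, confirming recovery between tests.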